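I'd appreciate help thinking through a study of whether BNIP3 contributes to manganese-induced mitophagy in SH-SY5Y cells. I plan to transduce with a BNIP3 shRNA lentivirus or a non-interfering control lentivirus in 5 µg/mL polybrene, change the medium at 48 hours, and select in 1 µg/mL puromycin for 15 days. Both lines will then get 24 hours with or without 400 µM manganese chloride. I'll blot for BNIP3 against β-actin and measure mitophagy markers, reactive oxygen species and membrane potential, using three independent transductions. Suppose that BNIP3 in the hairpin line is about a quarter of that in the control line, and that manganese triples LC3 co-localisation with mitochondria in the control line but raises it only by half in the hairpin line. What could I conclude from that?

Your control line has been through the same virus exposure, polybrene and puromycin, so those steps are unlikely to explain the difference. If untreated co-localisation is similar in the two lines, the manganese-induced increase falls from two baseline units to half a unit, a loss of about three quarters. Do check the absolute values, since a doubled baseline in the hairpin line would give the same final level in both. That is a large shift to expect from this knockdown, and your untreated wells will show it directly.

The main interpretive question is that LC3 on mitochondria reflects both capture and clearance. Less co-localisation could mean faster disposal, but clearance would have to accelerate considerably when you remove a protein that itself binds LC3 at the mitochondrial surface. Reduced recruitment is much more likely. Manganese could also inflate the signal by slowing lysosomal degradation, so a short bafilomycin treatment or a mitochondrial pH reporter is needed to claim completed mitophagy.

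A single hairpin could also have an off-target effect, which independent transductions would reproduce. It would have to hit the very process BNIP3 is expected to support, so I consider that the less likely explanation. A second hairpin or a resistant BNIP3 rescue would settle it.

You could reasonably conclude that BNIP3 contributes substantially to manganese-induced recruitment of autophagic machinery to mitochondria in SH-SY5Y cells, supporting a role in mitophagy. The remaining response could come from residual BNIP3 or from other routes, such as NIX or PINK1 and Parkin, so you cannot call BNIP3 strictly essential. Your reactive oxygen species and membrane potential results will help you interpret this. Equal or worse damage with less LC3 recruitment would favour a role in capturing damaged mitochondria, whereas less damage would suggest that BNIP3 also contributes to the injury that triggers mitophagy.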